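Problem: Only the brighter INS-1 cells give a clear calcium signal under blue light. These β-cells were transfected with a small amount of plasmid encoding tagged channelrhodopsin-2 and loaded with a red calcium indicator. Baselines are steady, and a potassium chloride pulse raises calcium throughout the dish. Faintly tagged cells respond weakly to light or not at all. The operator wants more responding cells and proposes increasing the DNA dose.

These signals arise when light opens channelrhodopsin, the membrane depolarizes, and voltage-gated calcium channels open. A cell with little opsin may pass too little current to reach threshold.

Raising expression can backfire in a β-cell line when the actuator is a STIM1 fragment. Such a fragment must bind the cell's own Orai, and high levels can give smaller responses unless matching Orai is co-expressed. Channelrhodopsin-2 forms its own pore, so that concern about binding partners does not apply, and there is no reason to add Orai. The potassium response also shows that the downstream calcium channels work.

Go ahead with the proposed increase.

1. Try two or three higher DNA amounts within the transfection reagent's recommended range.
2. Confirm that the tag reaches the plasma membrane and that the cells remain healthy.
3. Apply identical light pulses and calculate (F − F0)/F0 from the prepulse baseline.
4. Keep the lowest dose that gives enough reliable responders.

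Enriching for well-labeled cells is also reasonable here.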